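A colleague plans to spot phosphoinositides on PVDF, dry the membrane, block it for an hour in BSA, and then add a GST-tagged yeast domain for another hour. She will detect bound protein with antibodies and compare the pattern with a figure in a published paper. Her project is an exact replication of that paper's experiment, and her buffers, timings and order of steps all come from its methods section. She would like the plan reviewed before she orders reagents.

When the aim is to discover what a protein binds on hand-spotted PVDF, blocking first can leave spots faint or missing. The better default there is to put the dried membrane straight into fresh blocker containing the protein for 1.5 hours. Her aim, however, is to learn whether a published procedure reproduces its figure, and combining the steps would no longer test that procedure. A blank would tell her that a spot did not reproduce, without proving that the domain cannot bind. She should block first, exactly as published.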